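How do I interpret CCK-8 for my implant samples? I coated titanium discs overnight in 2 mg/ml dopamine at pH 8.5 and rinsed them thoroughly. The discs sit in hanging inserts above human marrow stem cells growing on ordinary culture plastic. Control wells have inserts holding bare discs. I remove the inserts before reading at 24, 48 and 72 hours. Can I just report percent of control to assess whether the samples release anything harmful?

Best answer: Yes, report 100 × blank-corrected sample / blank-corrected control at each time, and read it as usual. Polydopamine complicates interpretation when cells grow directly on it, where better attachment raises the early signal and slower division lowers it over 24–72 hours. That effect needs contact, and your discs hang above cells on ordinary plastic. Expect values near the control, with no crossover, unless something harmful leaches out. Follow up a reproducible drop as possible toxicity. Evidence on the contact effect is mixed, so check it separately if you later seed onto the discs.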